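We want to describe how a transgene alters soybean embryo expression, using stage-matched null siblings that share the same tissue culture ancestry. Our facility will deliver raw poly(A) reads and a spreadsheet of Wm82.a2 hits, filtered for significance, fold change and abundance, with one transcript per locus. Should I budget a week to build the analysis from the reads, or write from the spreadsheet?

Most people would ask about changes left by tissue culture, but your sibling controls are the appropriate guard against that. My concern is that a finished hit list presents every line as its own finding. If numerous lines measure the same leftover substance, one difference between preparations becomes a crowd of apparent discoveries, and the list alone won't explain why.

Here the leftover is rRNA, some of which survives poly(A) selection. Wm82.a2 annotates dozens of ribosomal DNA segments as genes, and they can get through every filter your facility uses. Keeping one transcript per locus doesn't help, since they occupy different loci. All will lean lower in whichever group has less rRNA, sometimes making up a quarter to a third of that direction. You would credit the transgene with regulating them, although unequal carryover may be responsible.

Work from the reads. First flag models that match nuclear or organellar rRNA at roughly 90% identity over 100 bases. Then calculate f, each library's rRNA reads divided by its total reads, counting each read once, and plot it by genotype and extraction batch. After normalization to mRNA, the flagged models should shift together by about the between-group ratio of f/(1−f). Exclude them before your final normalization and testing, and give their number separately when you report how many genes are higher and lower.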